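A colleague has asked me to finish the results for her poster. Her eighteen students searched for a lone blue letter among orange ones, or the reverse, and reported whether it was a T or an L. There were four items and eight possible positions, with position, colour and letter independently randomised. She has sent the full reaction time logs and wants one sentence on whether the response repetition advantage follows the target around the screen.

Comparing consecutive trials would be quickest, but could mislead her. A response can give no benefit elsewhere on the next trial and still give some later. That pattern isn't well established, so I'll look for it directly.

Working from uncleaned logs, I'll mark response and colour matches (±0.5) eight trials deep, plus whether the target's position previously held a target, distractor or nothing. These all enter one mixed regression with response-by-position interactions and effects varying by student. Her sentence depends on the moved-target benefit at lag one, its mean over my preselected lags two to five, and their difference. "Position-bound" requires both benefits to be convincingly negligible.

She may also need "partly". I'll substitute a summed response history, weighting each match by λ^(k−1) for its lag k and by one of three spatial rules: equal everywhere, same position only, or exp(−d/σ) for distance d. After maximum-likelihood fits per student, I'll compare AIC, predict reserved blocks and see whether the winner reproduces the benefit at each lag.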